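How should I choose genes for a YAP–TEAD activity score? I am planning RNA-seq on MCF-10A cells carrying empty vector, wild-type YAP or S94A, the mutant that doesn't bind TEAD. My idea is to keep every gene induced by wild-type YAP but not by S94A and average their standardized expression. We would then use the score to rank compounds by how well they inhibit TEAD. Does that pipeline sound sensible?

Genes that S94A fails to induce are genes that need the mutated region of YAP, and they need not all require TEAD. The mutation also weakens association with serum response factor. IL6 would pass your filter, yet in MCF-10A cells overexpressing wild-type YAP it goes up when TEAD is depleted. Genes like that could make a real loss of TEAD activity look weak and distort your ranking.

Build the list from a depletion experiment instead.

1. Sequence wild-type YAP cells and vector cells, each with control shRNA or combined TEAD1/3/4 shRNA.
2. Check that the knockdown lowers CYR61 and ANKRD1.
3. For each gene, calculate induction by YAP over vector separately under each shRNA. Inspect the vector samples too, since losing TEAD can move expression without added YAP.
4. Keep genes whose induction is lost or reduced and whose expression in YAP cells falls with knockdown.

A persisting gene could still be using leftover TEAD, but S94A gives you no grounds to include it. Score your compounds on the genes that depletion supports.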